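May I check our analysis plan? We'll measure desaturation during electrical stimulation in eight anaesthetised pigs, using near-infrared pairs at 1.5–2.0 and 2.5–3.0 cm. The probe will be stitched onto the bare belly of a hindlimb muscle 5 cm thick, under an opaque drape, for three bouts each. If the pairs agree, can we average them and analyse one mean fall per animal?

Theatre lighting is the usual concern, but your drape excludes it. The subtler issue is that both pairs view the tissue by the same route, so one hidden bias could produce their agreement. Winners from a mutant library can similarly all carry a useless change just because they share an ancestor.

In muscle oximetry, the probable source of such bias is subcutaneous fat, which both pairs sample and which responds less than muscle. That requires fat between probe and muscle. Yours sits on the muscle itself, with ample depth beneath it, so there is no such layer to dilute the fall.

Go ahead and average the pairs, then the bouts, and analyse the eight animals as eight replicates.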